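A remade mitochondrial mutation can lose its phenotype

The same mitochondrial DNA (mtDNA) mutation can be lethal in one healthy stock and leave another healthy. In Drosophila melanogaster, the cytochrome c oxidase mutation CoI T300I prevents adults from emerging at 29 °C, and kills existing adults within five days, when residue 109 of another subunit, CoIII, is leucine. With proline there, the mutants emerge normally and have normal lifespan and ATP levels. That one residue decides the outcome.

The usual approach is to remake a mutation in a convenient stock and confirm only the target site. Here, that will probably cost you months building a healthy mutant, because most stocks carry proline, including at least one w1118 line. Donor health gives no warning: without T300I, the two variants show no detectable difference in lifespan, movement or ATP. Backcrossing to males cannot supply the leucine, because mtDNA passes through mothers. Be alert whenever you remake an mtDNA allele in a different maternal line and expect its known phenotype.

One possible mechanism is that T300I weakens binding of the lipid cardiolipin and proline preserves the binding pocket. Alternatively, the residues could affect the enzyme's folding or assembly. The choice of donor is the same either way.

To obtain temperature-lethal T300I, make it in mtDNA carrying CoIII leucine 109. Genotype that position in your own culture, and pass the chosen mtDNA through females in every cross. Confirm both sites in the recovered lines, make sure each has only one mtDNA type, and compare them with controls in the same nuclear background. Test at 29 °C, because even the leucine mutants are healthy at 18–22 °C. If adults outlive five days at 29 °C, check CoIII first.

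Proline protects at both 25 and 29 °C and across different nuclear backgrounds. This is one interacting pair in one species, so it does not tell you how often other alleles depend on a hidden partner, or that yours is free of one.

For another allele or species, compare the whole mtDNA coding region of your donor with that of the original mutant before starting. If they differ, the first thing to try is a donor from the original maternal line, or the closest match. If you cannot get or confirm a match, pilot the new mutant, beside the original if possible, and commit to large experiments only once it shows the phenotype you need.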